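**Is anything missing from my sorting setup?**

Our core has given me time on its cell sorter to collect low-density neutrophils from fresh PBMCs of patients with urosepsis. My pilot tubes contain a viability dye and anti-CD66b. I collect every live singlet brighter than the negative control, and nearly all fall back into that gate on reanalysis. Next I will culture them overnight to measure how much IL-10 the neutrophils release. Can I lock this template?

**Best answer**

Add CD14 to the tube and collect only CD66b-high CD14⁻ events as your granulocytes. Septic PBMCs can include CD14⁺CD15⁻ monocytic cells that stain weakly for CD66b. A gate accepting everything above background admits them, just as CD66b beads can. Reanalysis with that same gate then scores them as pure, and any IL-10 they secrete gets credited to neutrophils.

Draw scatter boundaries wide enough to see monocytes, and display CD66b versus CD14. Fluorescence-minus-one tubes tell you where positivity begins, while the visible populations tell you where dim ends and bright begins. Include CD15, CD11b, CD33 and HLA-DR for phenotyping, although CD15 may resolve the subsets poorly in sepsis. Record both populations before and after every sort. If numbers allow, culture the CD66b-low CD14⁺ cells separately to see which fraction supplies the cytokine.

The direct evidence is limited and comes from magnetic selection, so let your next few patients show you how large the dim population is on your instrument. Imaging can help establish whether double-positive events are single cells or monocyte–neutrophil aggregates.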